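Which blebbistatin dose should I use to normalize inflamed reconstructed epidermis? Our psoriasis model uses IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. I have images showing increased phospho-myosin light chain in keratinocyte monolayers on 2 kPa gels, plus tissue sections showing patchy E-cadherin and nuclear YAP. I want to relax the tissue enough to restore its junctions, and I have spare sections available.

Your only myosin measurement comes from monolayers. These cytokines can raise phosphorylation there, even on soft gels, while lowering it in stratified epidermis. Patchy junctions and nuclear YAP accompany both outcomes, so you may have no excess to suppress.

Before choosing doses, stain the spare sections for phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain. Calculate background-subtracted treated/control intensity and inspect border continuity. Expect a fall, although the evidence is limited and staining does not measure force. If it falls, rethink the rescue, especially since blebbistatin itself disrupts junctions in monolayers.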